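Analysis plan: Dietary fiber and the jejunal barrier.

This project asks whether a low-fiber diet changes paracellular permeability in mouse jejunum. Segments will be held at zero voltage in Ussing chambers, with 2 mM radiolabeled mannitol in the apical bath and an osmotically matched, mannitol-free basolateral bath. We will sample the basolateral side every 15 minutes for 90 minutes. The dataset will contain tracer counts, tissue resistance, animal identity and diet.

Calculate permeability directly from the absorptive flux as P = J/C, and compare it between diets. For each segment, convert counts to amount using the donor specific activity, correct for sample removal, and fit the steady part of the accumulation curve. The slope divided by exposed area is J, and C is 2 µmol/cm³. Average segments within each mouse, then report the difference between diets with a 95% confidence interval.

This calculation would overstate paracellular permeability for a solute that the jejunum actively absorbs. With phosphate, for example, a saturated carrier can still account for much of the flux at low millimolar levels, and the same gradient must be reversed to see whether the two directions agree. Our probe is mannitol, which has no appreciable carrier-mediated route across this epithelium. There is no active component to subtract, so no tissue will be allocated to reversed gradients.

Apply the usual resistance criteria, fixed before unblinding, to exclude damaged mounts, because mannitol also leaks through crushed edges.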